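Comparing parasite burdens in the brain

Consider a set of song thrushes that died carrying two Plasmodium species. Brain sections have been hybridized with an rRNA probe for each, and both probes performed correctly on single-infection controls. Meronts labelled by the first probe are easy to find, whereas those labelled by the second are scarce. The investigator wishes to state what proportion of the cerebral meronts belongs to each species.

Scarce labelling can mean few parasites or a probe that misses them, and ordinary controls cannot tell which. Each brain therefore needs an adjacent section stained with a genus probe. Its meront density, G, is the total that the species densities, A and B, must explain.

If they do so within sampling variation, simple proportions serve. Otherwise, the shortfall is reported as unassigned, and the first species' share spans A/G to 1 − B/G. For illustration, A = 9, B = 1 and G = 25 suggest 90% by simple proportion, yet leave 60% unassigned and permit anything from 36% to 96%.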